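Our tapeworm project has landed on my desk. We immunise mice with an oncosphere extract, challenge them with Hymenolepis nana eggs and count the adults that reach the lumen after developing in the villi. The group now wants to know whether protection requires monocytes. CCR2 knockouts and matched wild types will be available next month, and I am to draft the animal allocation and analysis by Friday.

Most people would cross genotype with immunisation, count adults and test the interaction. I hesitate because this parasite ruptures tissue on its way out. With H. polygyrus, unvaccinated CCR2 knockouts can die with intestinal bleeding at emergence, on days 7–9, while vaccinated ones survive and clear it. I could likewise lose my knockout controls.

That evidence is limited, and I do not know whether it extends to tapeworms. I will therefore pilot a few unimmunised knockouts under agreed humane endpoints. I will follow weight, pallor, posture and faecal blood across this parasite's earlier emergence, and open any casualty to look for haemorrhage.

Should mice be lost, I will sample matched groups while cysticercoids are still in the villi, measuring establishment and recruited cells.

For adults, my main estimate will be the immunised knockout mean minus the immunised wild-type mean, with a confidence interval. Unimmunised wild types will prove that the eggs were infective. I will report survival alongside, label any lost group unavailable, and fit the interaction only if all four groups largely survive.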